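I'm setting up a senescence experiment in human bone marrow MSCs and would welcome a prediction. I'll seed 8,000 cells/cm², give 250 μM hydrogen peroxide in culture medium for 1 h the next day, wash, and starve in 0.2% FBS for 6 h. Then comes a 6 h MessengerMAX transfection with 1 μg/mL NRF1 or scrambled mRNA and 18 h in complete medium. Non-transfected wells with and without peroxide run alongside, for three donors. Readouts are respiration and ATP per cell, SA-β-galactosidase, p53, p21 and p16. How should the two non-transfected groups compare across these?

Peroxide damages DNA and mitochondria, triggering arrest. Could killing dominate instead? Marrow MSCs tolerate oxidative stress fairly well, and one hour at 250 μM in medium is within the usual sublethal range. Detached cells also leave with the medium changes, so per-cell readouts describe the survivors. Both groups share the starvation.

Compared with untreated wells, peroxide-treated cells should therefore show lower respiration and ATP per cell, with higher p53, p21, SA-β-galactosidase and p16. At about 30 hours after exposure, expect the clearest increases in p53 and p21 and smaller ones in the slower SA-β-galactosidase and p16, consistent with early stress-induced senescence.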